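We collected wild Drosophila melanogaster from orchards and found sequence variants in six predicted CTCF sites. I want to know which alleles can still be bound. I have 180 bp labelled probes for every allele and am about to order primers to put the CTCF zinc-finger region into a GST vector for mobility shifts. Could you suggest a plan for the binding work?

Change the primers so that they amplify the whole open reading frame. On their own, the eleven fingers can fail on sequences that intact fly CTCF binds, so you might report that an allele has lost binding when it has not. How often they fail is unknown, though you could check your alleles with equimolar amounts of both proteins.

Express the full-length GST fusion in E. coli, where it can be made in active form. Confirm its integrity against the calculated size of roughly 120 kDa, and induce at a lower temperature if you see breakdown.

Begin with 0.2 µg per reaction in a zinc-containing buffer with poly(dI-dC). After 15 minutes at room temperature, load each variant beside its reference allele on a 3.5% native gel at 4°C. Add an established site, an unrelated probe and a GST-only reaction.

Call an allele unbound only when it never shifts over a full-length titration that moves the established site. Then use chromatin immunoprecipitation to ask whether the difference holds in your flies.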